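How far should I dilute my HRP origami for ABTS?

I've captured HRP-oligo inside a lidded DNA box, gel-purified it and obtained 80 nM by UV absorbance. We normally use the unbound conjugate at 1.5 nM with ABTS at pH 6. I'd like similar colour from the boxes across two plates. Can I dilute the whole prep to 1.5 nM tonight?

Best answer: Keep it concentrated until you know what a mole of boxes does in your assay, because 1.5 nM could be far too much or too little.

Closed cages with high loading can give HRP nearly ten times its free turnover with ABTS at pH 7.5. Open tubes at pH 5 can be about fivefold weaker per origami with oPD, and also lose activity with ABTS and especially TMB. Experience differs among labs, and whether geometry, loading or conditions explain it is untested. Your lid guarantees nothing.

Spend a little stock on 0.1, 0.3, 1, 5, 10, 20 and 40 times your usual concentration. Alongside, run 1.5 nM conjugate with empty boxes that cannot bind it, all in identical pH 6 mix. Also load and purify boxes lacking capture strands, since stray HRP can supply most of the colour.

Subtract blanks and compute r = (initial box slope / box concentration) / (initial free slope / 1.5 nM), using separate loadings. Dilute to 1.5/r nM, which already accounts for empty boxes, and check the colour at your normal endpoint.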